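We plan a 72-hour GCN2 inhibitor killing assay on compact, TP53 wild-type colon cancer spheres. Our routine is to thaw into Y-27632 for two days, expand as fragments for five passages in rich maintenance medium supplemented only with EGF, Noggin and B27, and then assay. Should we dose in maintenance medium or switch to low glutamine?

Plentiful nutrients needn't concern you, because compact spheres deprive their own cores. Dosing in a routine medium does raise the question of whether a survival aid comes along and conceals the killing. Y-27632 can conceal core death from GCN2 inhibition, although results vary among labs and anyone dosing in it should compare with and without. Yours, however, is gone five passages before the assay, so there is nothing to wash out.

Dose in maintenance medium, and check your spheres' response by comparing core and rim death with vehicle at 72 hours. Their TP53 status is the one that appears to permit killing. If nothing dies, verify blockade of starvation-induced ATF4. Leave low glutamine for exploration, since inhibition there may kill or protect.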